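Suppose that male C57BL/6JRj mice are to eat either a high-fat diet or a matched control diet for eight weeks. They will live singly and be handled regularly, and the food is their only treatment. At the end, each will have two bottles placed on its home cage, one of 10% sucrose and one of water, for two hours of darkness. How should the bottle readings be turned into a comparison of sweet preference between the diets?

Most people would calculate sucrose as a percentage of total drinking and compare the groups, and here that is right.

Each bottle loses what the mouse drinks plus what drips. Assuming that bottles on an empty cage drip similarly, subtracting their losses gives sucrose intake S and water intake W. Total intake is S + W, so preference is P = 100 × S / (S + W).

Now let a procedure add water intake E, assuming S stays fixed. The result becomes 100 × S / (S + W + E), which is lower despite identical sucrose drinking. An unfamiliar intraperitoneal injection just before a short test has this effect in handled male mice, which is why drug studies call for daily vehicle injections beforehand.

These mice receive their treatment in food and are never injected. The injection term E is therefore zero, the original formula stands, and handling is enough preparation.

Record stable sessions, calculate P for each mouse, and compare the diets as planned, reporting S and W alongside it.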